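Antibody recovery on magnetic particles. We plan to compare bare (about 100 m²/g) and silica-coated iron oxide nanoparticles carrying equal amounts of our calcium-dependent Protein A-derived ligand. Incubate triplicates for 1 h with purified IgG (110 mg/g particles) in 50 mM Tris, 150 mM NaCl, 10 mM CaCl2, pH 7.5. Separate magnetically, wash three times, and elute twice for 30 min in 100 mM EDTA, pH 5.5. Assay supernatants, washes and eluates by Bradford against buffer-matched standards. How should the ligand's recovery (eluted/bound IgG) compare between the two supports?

This design will give a recovery for each particle preparation, but it cannot tell us on which support the ligand performs better.

Bare iron oxide adsorbs IgG directly. At roughly 2 mg/m² for a protein layer, 100 m²/g could hold about 200 mg/g, more than the entire 110 mg/g load. Even if the ligand covers most of the surface, the remainder could take up tens of mg/g. EDTA binds surface iron as well as calcium, so it may release this IgG too, which we would credit to the ligand. Any IgG that stays stuck would instead lower the apparent recovery. Silica has different surface chemistry, so the error will not cancel between supports, and Bradford cannot distinguish the two routes of binding.

We should run both supports without ligand, and preferably with a nonbinding ligand variant at matched coverage, since empty particles expose more surface. If these controls bind little IgG, the recoveries can be compared directly. Otherwise, we should block the surface and repeat before ranking them.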